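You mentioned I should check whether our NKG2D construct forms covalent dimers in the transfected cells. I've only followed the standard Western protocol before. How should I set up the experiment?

Run the same lysate with and without reducing agent, blocking free cysteines at harvest so that disulfides can't form after lysis. The rest is your usual Western.

1. Prepare NKG2D and empty-vector transfections, and harvest at 24 to 48 hours. Include DAP10 if your cells lack it, since human NKG2D needs it to reach the surface.

2. Make fresh 0.5 M N-ethylmaleimide (NEM) in ethanol, handling it in the hood. Rinse the cells in cold PBS containing 20 mM NEM.

3. Lyse for 30 minutes on ice in RIPA with protease inhibitors and 20 mM NEM, without reductant. Clear at 14,000 g for 10 minutes.

4. Take two 20 µg aliquots. Add reductant-free sample buffer to both, checking the label carefully, and 100 mM DTT to one. Heat at 70°C for 10 minutes.

5. Run on a 4 to 20% gel, leaving two empty lanes between the sets because DTT diffuses. Omit any running buffer antioxidant. Purified IgG is a handy control, shifting from about 150 kDa to 50 and 25 on a Ponceau stain.

6. Transfer and probe the whole membrane, preferably for a tag, since NKG2D antibodies may favor one redox state.

NKG2D normally forms a disulfide-linked homodimer, so expect a nonreduced band at about twice the monomer size that collapses with DTT. The unmodified chain is about 25 kDa, but glycosylation typically gives broad bands around 35 to 42 kDa for monomer and 70 to 85 for dimer, plus any tags. PNGase F helps if they are hard to interpret, but skip its usual denaturing buffer, which contains DTT.

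If you see only monomer, check that the IgG stayed intact, and remember that noncovalent dimers usually separate in SDS. A high smear suggests misfolding, so try less DNA. To confirm that the band contains two NKG2D chains, coexpress two differently tagged versions, immunoprecipitate one and blot nonreduced for the other.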